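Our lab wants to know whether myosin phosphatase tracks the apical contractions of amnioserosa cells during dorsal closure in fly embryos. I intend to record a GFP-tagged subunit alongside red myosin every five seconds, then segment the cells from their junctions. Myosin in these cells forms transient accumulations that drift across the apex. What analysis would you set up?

My first try would be a small window that rides along with each myosin accumulation. In follicle cells, the phosphatase pulses at the basal myosin patch while the whole basal average looks nearly still. I have a suspicion that an apical average could hide pulses from you too, and checking takes little extra work.

Position the window frame by frame using only the red channel, so the GFP cannot influence your choice. Read both colors from it, and also from the whole apex. Try several window sizes to see whether your answer changes.

Correct for bleaching and scale each trace to its own mean. Then slide one against the other to find the τ with the highest corr[myosin(t), GFP(t + τ)]. A positive value means the phosphatase comes second. Treat an inert fluorophore the same way, since a contracting apex can shift in focus, and compare the tag with antibody staining at different pulse stages.

Keep the apical average if it reproduces the window's pulses. If it misses them, take your timing from the window.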